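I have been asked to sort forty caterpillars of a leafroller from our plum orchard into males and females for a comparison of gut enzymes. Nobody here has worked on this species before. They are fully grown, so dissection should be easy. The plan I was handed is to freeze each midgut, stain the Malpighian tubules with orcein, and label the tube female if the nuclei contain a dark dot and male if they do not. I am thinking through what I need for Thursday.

"Fully grown" is what stops me. The dot is W chromatin, and its visibility can change with stage and ploidy. In *Lobesia botrana* females, it is clear in third instars, tiny or absent in large fifth-instar nuclei, and fragmented in adults. Relatives differ, so I cannot tell whether my leafroller does this. If it does, even flawless staining would put females in my male tubes. I will therefore look for testes or ovaries while each caterpillar is open and label the tubes from that. Any animal with no dot and no identifiable gonads stays undetermined.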